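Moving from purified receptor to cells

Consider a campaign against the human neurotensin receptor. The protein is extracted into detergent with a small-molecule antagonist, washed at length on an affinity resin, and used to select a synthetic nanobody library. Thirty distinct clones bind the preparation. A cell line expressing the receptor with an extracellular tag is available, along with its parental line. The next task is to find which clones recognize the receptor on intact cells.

Most workers would stain once in plain buffer and keep the positives. This misses nanobodies whose binding surface includes a bound drug. The required drug is often the purification antagonist, however well it was washed out, but it can be one the library never encountered.

The first screen should therefore pair every clone with vehicle, each ligand used in expression or purification, an agonist, and two or more additional antagonists of varied structure. The minimum is vehicle and the exact purification compound.

Load cells with 10 µM ligand for 30 minutes at 4°C. Mix with one volume of nanobody to reach 250 nM, and leave for an hour. Carry 5 µM ligand through washing, secondary staining, and acquisition, raising it if occupancy, L/(L + Kd), falls short of about 99%. Gate on the tag, and provisionally accept signals fivefold above ligand-matched parental cells.

Score hits as ligand-independent, ligand-blocked, or ligand-dependent. Leave the others unassigned pending permeabilized staining. Without enrichment for extracellular binding, many may truly be intracellular, and no ligand will reveal those.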